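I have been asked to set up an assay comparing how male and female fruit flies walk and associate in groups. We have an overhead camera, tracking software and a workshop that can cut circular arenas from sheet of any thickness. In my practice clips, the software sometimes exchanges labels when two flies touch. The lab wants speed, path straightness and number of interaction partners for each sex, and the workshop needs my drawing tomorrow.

My first thought is to order 2.5 mm walls so that the flies overlap less. But a fly that can walk is not necessarily walking normally. At 2 mm, paths bend more and flies meet fewer partners than at 3 mm. Female locomotion shifts roughly one and a half times as much as male locomotion, probably because females are bigger. I could manufacture a sex difference, and I have no grounds for calling 2.5 mm harmless.

So I will specify 3 mm of internal height for both sexes. Going taller could add parallax error.

What about the labels? I only need group averages, and a swap mostly moves data between flies within the same average. I will put one sex, genotype and treatment in each arena, average over its flies and count each video once. I will correct a few videos by hand to confirm that my metrics hold steady. Mixed groups or questions about individuals would need full correction.

I will report edge and centre separately, since pooling can hide central changes. The boundary goes where the occupancy peak beside the wall ends. Fly number must be constant because encounters add turns, and I want even visible light because dim red light fragments walking.

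The evidence for 3 mm is narrow and does not show that it is ideal. If our flies are unusually large, or I need another height, I will pilot both sexes at two heights with independent replicates. For each metric, I will calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Then I will regress female d on male d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. I will also inspect d itself, especially for straightness and central movement, treating magnitudes of 0.2 as small and 0.8 as large.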